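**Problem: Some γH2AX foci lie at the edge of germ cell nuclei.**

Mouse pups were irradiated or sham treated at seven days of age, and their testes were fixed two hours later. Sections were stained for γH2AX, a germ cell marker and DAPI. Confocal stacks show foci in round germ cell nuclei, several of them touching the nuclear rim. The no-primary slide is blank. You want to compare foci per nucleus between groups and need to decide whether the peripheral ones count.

**Solution:** Count them, using the whole DAPI outline.

Signal at the rim deserves suspicion in spermatids, where anti-γH2AX may bind the developing acrosome. That cross-reaction is unproven, and only some labs report such signal in round spermatids. Neither a blank no-primary slide nor bright sex bodies would expose it, and elongating spermatids have true γH2AX as well. Anyone scoring those cells should therefore check with an acrosome marker and mask only at stages showing overlap.

These testes were fixed at seven days. Spermatids do not appear until about three weeks of age, so no cell in the sections has an acrosome. An acrosome stain would add nothing, and trimming the rim would discard real foci.

1. Select germ cells by their marker, and outline their nuclei with DAPI.
2. Calibrate one focus threshold on sham and irradiated tissue.
3. Working blind to group, count every focus that lies within the nucleus in individual planes.
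4. Average the counts for each pup, and compare the groups with animals as the replicates.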